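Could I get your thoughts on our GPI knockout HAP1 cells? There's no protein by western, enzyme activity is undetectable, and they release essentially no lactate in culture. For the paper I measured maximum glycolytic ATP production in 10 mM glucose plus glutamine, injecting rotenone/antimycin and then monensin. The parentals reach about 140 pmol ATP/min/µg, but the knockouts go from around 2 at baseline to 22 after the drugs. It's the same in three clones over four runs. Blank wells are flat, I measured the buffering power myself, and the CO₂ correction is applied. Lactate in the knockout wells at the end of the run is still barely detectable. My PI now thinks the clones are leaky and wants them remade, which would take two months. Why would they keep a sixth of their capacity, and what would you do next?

I wouldn't remake them. With no protein, activity or lactate in three clones, the 22 is most likely the assay's floor. After respiratory inhibitors and monensin, even cells given no sugar can show roughly a sixth of the capacity seen with glucose, though you'll need to measure this in HAP1. The calculation labels any acid left after the CO₂ correction as lactate, and neither flat blanks nor a low baseline excludes a signal that needs both cells and drugs.

Its origin is uncertain, but I'd consider three sources:

- The drugs may cause proton release. Monensin exchanges external Na⁺ for cellular H⁺, and blocking respiration removes these cells' only real ATP source, so net ATP breakdown releases acid too. Both should fade with time and persist without glucose.
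- The CO₂ correction may mislead during the transition. It drops to zero with OCR, while CO₂ already produced may still be equilibrating. This would mainly affect the first readings.
- A little glucose can bypass GPI through the pentose phosphate pathway, even in a true null. That would produce lactate, though, so your data make it minor at most.

First, look at the existing traces to see which injection starts the rise and whether it decays. Then compare integrated acid with lactate. For example, 22 pmol/min/µg from 10 µg over 30 minutes predicts 6.6 nmol, or about 33 µM in 200 µL. Spike your equivalent amount into assay medium to confirm that the kit would see it.

Next, run one plate of parentals and knockouts with glucose, without glucose (glutamine only), and with glucose plus a GAPDH inhibitor (about 10 µM koningic acid). Give each rotenone/antimycin alone, monensin alone or both, read for 40 minutes and collect medium for lactate. You could use 50 mM 2-deoxyglucose instead, but it drains ATP itself.

If the knockout signal survives while the parental signal collapses to a similar level, that is your floor. Report it as apparent capacity, and base true capacity on lactate or the inhibitor-sensitive rate for both genotypes, since the 140 may contain some too. Subtracting the glucose-free value is only a sensitivity check, because the background may differ with glucose present. If the knockout signal disappears, trace ¹³C-glucose into lactate and pyruvate before touching the clones.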